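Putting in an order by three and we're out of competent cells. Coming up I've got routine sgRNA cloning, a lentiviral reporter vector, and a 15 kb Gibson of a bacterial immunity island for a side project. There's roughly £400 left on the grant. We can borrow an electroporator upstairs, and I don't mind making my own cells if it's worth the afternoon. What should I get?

I'd buy one pack of high-efficiency NEB Stable chemically competent cells, which should fit your budget, though check VAT and shipping. The strain suits lentiviral LTRs, handles sgRNA cloning and has a reasonable chance with the 15 kb Gibson.

The afternoon is worth it to stretch the pack. Make an Inoue or Zymo Mix & Go batch for sgRNAs and retransformations, saving the bought tubes for assemblies. Grow the lentiviral and island constructs at 30 °C.

If the Gibson gives few colonies, borrow the electroporator. Grow 100 mL to an OD600 of 0.5, wash three times in ice-cold 10% glycerol and resuspend in about 250 µL. Pulse 40 µL with 1 to 2 µL of desalted assembly at 1.8 kV in a 1 mm cuvette, then recover in SOC for 90 minutes.

Keep the remaining money for electrocompetent NEB 10-beta in case efficiency is still limiting. Stbl3 is a good lentiviral substitute if Stable is out of stock, but it's endA positive and needs the extra miniprep wash.

Put the island on a low-copy backbone, such as pSC101 or a BAC, because immunity genes can be toxic and higher efficiency won't fix that. Some cloning strains may select for broken copies, so if you know a strain that keeps the system active, transform the Gibson straight into that. Sequence whole plasmids, and switch host if clones keep carrying different inactivating mutations.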